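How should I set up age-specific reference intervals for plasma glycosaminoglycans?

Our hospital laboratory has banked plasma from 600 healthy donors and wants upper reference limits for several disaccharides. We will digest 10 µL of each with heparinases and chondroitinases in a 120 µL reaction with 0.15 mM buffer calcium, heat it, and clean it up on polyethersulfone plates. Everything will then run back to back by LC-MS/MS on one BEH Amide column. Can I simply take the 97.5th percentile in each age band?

You can with enough donors per band, but change the preparation first. Digests containing calcium reportedly cause a rapid loss of BEH Amide separation when EDTA is left out. As neighboring isomers run together, values can read high, pushing up the very percentile you want. Patients with real elevations might then be called normal.

At the end of digestion, pipette in 6.3 µL of 50 mM EDTA to make 2.5 mM, treating calibrators and blanks likewise. Earlier addition would deprive the enzymes of calcium. Your plasma brings roughly another 0.2 mM calcium and less magnesium, so you will have ample excess. Keep the heating step, but remember that neither heating nor ultrafiltration clears free calcium.

Also swap your plates for 30 kDa regenerated cellulose. Polyethersulfone, like polypropylene, can bleed PEG-like polymers into the filtrate.

This advice rests on limited, unquantified experience, and the procedure was formally qualified only for cerebrospinal fluid, so plasma needs separate validation. Mix ages across the queue, intersperse a plasma pool, and calculate limits only after confirming that its retention, peak widths and isomer separation held steady.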